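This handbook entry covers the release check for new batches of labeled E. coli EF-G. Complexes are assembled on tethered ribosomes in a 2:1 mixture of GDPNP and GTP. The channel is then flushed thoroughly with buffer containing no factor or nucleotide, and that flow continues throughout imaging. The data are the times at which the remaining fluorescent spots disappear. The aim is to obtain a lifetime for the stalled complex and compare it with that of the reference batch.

Use an ordinary survival analysis. Stall lifetimes can depend on the GDPNP:GTP ratio when both nucleotides are free in solution during observation, because bound EF-G appears to exchange analog for GTP and leave after hydrolysis. Here the flow removes both before timing begins. An emptied pocket has nothing to capture, so the loading mixture sets how many stalled complexes remain, and a ratio series is unnecessary.

1. Set time zero at the end of the flush, and use the same flush duration for every batch. This ensures that all measured time is spent in the same buffer.

2. Select spots with the brightness of one dye. Aggregates lose their signal in several steps and would inflate the lifetime.

3. Measure the bleaching lifetime on permanently immobilized factor under identical illumination and flow. Aim for about ten times the complex lifetime, since bleaching and departure both look like spot loss.

4. Record for about five expected lifetimes. Treat spots that survive to the last frame as censored, because dropping them would bias the estimate downward.

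5. Calculate τobserved by dividing the summed observation time of all spots by the number of disappearances. This is the maximum likelihood estimate for one exponential. Overlay the predicted decay on the survival curve to confirm that it describes the data.

6. Apply 1/τ = 1/τobserved − 1/τbleach. The subtraction works because the rates of independent loss processes add.

7. Repeat in independent channels, running the reference batch on the same day at the same temperature. The spread between channels shows how large a batch difference must be to matter.

8. Report τ and its confidence interval as the lifetime in nucleotide-free buffer, so that readers know which conditions it describes. Accept the batch if it agrees with the reference within the lab's tolerance.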